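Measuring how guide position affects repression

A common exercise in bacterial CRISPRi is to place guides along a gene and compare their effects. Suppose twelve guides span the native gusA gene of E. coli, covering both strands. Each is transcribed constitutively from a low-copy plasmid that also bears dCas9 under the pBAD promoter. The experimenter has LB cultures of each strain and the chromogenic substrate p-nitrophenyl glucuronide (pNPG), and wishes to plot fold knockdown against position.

Such a plot requires high activity in the unrepressed cells, so the cultures should be grown without arabinose. The conventional 0.2% dose keeps this carbon-utilization enzyme low, probably through catabolite repression, and flattens the differences among guides. Normalizing to an arabinose-treated control cannot recover them. Fortunately, pBAD is often leaky enough that a strong guide represses about 100-fold without induction.

Test this first with a few non-template-strand guides in the first 500 bases. Grow 1:50 subcultures for three hours at 37°C in selective LB plus 1 mM pNPG, including no-guide cultures with and without pNPG. Wash, measure OD600, permeabilize with SDS and chloroform, and record the linear rate of fresh pNPG cleavage at 405 nm. Fold knockdown is the induced control's density-corrected rate divided by that of the guide strain.

Proceed to the full set when the controls span about two orders of magnitude and strong guides fall near the bottom. Leakiness depends on strain, medium, and copy number. Repression obtained this way is also continuous, so timed knockdown requires a tighter promoter.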